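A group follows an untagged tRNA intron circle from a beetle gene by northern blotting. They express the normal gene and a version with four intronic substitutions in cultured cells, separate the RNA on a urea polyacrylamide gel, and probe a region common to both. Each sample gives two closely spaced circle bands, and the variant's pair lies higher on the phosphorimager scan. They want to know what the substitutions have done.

**Question 1. Does the higher pair show that the variant intron is cut out as a longer piece?**

No. A blot records where RNA traveled in the gel, and a closed RNA can keep some structure in urea whether or not it carries a tag. Substitutions may change that structure at constant length. Two bands likewise need not mean two splice sites. The group can state only that migration differs for an unknown reason.

**Question 2. Which experiment would locate the cuts?**

They should recover each band from a parallel gel, make cDNA, and amplify across the junction with primers pointing away from each other. They should then sequence several clones per band and compare them with the matching precursor. Added exon bases or absent intron bases indicate changed boundaries.

**Question 3. What follows if every junction is the same?**

No change in splice sites was detected. Shape and base modification are the main candidates, but sequencing demonstrates neither. Little is known about how common or large such shifts are, so the next shifted variant needs its own sequencing.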